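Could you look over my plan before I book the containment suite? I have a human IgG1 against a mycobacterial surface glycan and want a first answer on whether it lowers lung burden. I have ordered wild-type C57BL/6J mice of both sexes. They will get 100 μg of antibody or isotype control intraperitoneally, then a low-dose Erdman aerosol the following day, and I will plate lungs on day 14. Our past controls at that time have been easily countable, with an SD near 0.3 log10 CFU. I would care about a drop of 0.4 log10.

The customary design is one dose and a two-week harvest, and its weakness is that the date does not transfer safely to every mouse line. Animals whose Fcγ receptors have been replaced with human ones can have lower lung counts at two weeks without any treatment, which may hide protection. For those, I would add a dose on day 10 and harvest around day 21. You have ordered wild-type mice, however, and giving them a human antibody does not change their receptors. Your day-14 plan stands.

1. Size the groups from your own variability. For 80% power, you need roughly 16 × (SD/difference)² mice per group. Here that is 16 × (0.3/0.4)², or nine. Ten gives you a small margin and allows five of each sex.

2. Randomize within each sex, and give the antibody or isotype control the day before infection, as you proposed.

3. Expose both groups in the same aerosol run, so that a difference in delivered dose cannot pass for protection.

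4. Collect lungs on day 14 and plate serial dilutions. Keep lungs as the primary outcome, because spleens often yield nothing this early.

5. Confirm that the controls resemble your earlier ones and sit far enough above the detection limit for a 0.4 log10 fall to be counted comfortably.

6. Report the difference in mean log10 CFU with its confidence interval. If any lungs yield no colonies, treat them as left-censored at the detection limit, for example with a Tobit model.

A mouse response against the human IgG is unlikely to matter over so short an experiment, though paired baseline and terminal sera would let you check. Your answer will describe how this antibody performs with mouse receptors, which is a reasonable first test. Go ahead and book the suite for the dates you had in mind.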